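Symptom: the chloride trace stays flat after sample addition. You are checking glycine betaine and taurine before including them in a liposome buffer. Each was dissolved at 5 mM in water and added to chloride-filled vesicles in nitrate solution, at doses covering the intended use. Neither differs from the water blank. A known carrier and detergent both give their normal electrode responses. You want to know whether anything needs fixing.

Nothing needs fixing. Plain-water stocks can give misleading negatives with self-associating amphiphiles, which merit a retest from DMSO. Support for that precaution is patchy, so check it with a side-by-side solvent comparison when handling such compounds.

Betaine and taurine, however, are small, highly polar molecules that do not form amphiphilic aggregates. Water is the appropriate solvent, and your controls show that the assay works. Subtract the blank, record no detectable chloride transport over the tested range, note the 5 mM aqueous stocks, and continue.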